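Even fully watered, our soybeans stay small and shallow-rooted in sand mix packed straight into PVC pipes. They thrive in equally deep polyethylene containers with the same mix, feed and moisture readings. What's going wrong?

My best bet is the bare PVC, which can leave soybeans stunted and shallow-rooted even when well watered. The cause is uncertain, though chemicals from the pipe or altered water movement along the wall are possibilities. Wash and air the pipes, then line every one, including borders, with a polyethylene sleeve open at the bottom. Sleeves make harvesting easier, but use them even if you only measure shoots.

Two other causes are worth checking:

- The mix may be packed tighter in the pipes. Compare dry mass per litre, and refill to match the containers.
- Narrow or dark pipes may overheat in sunlight. Compare afternoon root temperatures, and wrap them in reflective insulation if hotter.

Grow seedlings for at least two weeks in replicated lined and bare pipes, identically packed, alongside polyethylene containers with and without buried pipe offcuts. Compare shoot mass and rooting depth. Recovery with liners would confirm the fix, and stunting with offcuts would implicate the pipe material. If nothing helps, use the polyethylene containers, with fresh mix.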